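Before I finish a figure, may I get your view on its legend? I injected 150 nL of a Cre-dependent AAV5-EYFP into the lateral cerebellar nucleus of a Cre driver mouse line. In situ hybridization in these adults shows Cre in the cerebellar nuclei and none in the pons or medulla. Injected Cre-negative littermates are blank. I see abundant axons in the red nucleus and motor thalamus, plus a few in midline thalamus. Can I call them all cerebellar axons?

Yes, you can. Midline labeling is suspect when the injected virus itself supplies Cre, as AAV1-Cre does, because spread along the superior cerebellar peduncle may infect parabrachial neurons and light up their projections. Your vector needs Cre from the mouse, and the pons has none. Any parabrachial cell it reached would stay dark, as your blank littermates support.

Measure axon density as usual, show the injection site and control, and label the fibers as projections of Cre-expressing cerebellar nuclear neurons.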